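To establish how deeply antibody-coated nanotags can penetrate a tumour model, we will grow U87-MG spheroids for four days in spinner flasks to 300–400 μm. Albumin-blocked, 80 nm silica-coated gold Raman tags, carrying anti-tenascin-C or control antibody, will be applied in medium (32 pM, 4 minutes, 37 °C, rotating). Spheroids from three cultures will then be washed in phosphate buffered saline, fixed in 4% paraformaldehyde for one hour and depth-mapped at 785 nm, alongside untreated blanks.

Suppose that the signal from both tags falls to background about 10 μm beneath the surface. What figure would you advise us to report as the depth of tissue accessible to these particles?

Consider what one tag experiences in those four minutes. Rotation carries it to the spheroid, but the flow does little to push it inside. From there it must diffuse through winding, matrix-filled gaps about as wide as itself or narrower. In free medium, an 80 nm particle diffuses at roughly 8 μm²/s, covering about 60 μm along one axis in that time. If tissue slows it ten- to a hundredfold, it travels only about 6–20 μm. A tag that attaches to a cell has barely begun to be internalised, and transport across cell layers would take hours.

Your tag is therefore still beside the first cell when the wash removes the supply and loosely held particles, and fixation then traps what remains. You would see about 10 μm whether the interior was sealed or the particles were still moving steadily inward. Agreement between the antibodies cannot separate those cases, because both had the same short exposure. The possible error is large: with simple diffusion, 10 μm at four minutes becomes roughly 75 μm at four hours, although binding and narrow pores could reduce that.

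The optics impose a smaller limitation. Tissue will not extinguish 785 nm light within 10 μm, but that distance may be close to your axial resolution, so tags sitting entirely on the surface could give much the same profile.

I would not report any figure for accessible depth from this experiment. You can say that after a four-minute exposure, detectable signal was confined to about the outer 10 μm, consistent with surface association. To measure accessibility, try 0.5, 2, 4, 8 and 24 hours, and take radial profiles from central cryosections. I would expect the labelled rim to deepen to some tens of micrometres, but call it a limit only if it stops advancing.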